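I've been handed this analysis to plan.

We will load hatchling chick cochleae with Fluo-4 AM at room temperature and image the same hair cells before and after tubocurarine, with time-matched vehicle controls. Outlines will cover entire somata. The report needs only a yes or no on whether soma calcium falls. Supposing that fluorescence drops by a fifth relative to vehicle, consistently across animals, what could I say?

These outlines lump different compartments together, and an unchanging compartment makes a response look weaker. That may well happen here. The upper soma stays bright when transduction stops, probably because organelles retain dye. To measure the size of the fall, I would need the lower half, where breaking tip links removes about half the fluorescence.

But could it mislead me on this question? Only by hiding a fall. Adding the same constant to the before and after readings moves their ratio toward one, and cannot create a decrease. In the supposed result, the decrease has already survived that dilution, and the vehicle controls account for bleaching and leakage.

I'll keep the whole-soma outlines and, given that result, report that yes, soma calcium falls.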